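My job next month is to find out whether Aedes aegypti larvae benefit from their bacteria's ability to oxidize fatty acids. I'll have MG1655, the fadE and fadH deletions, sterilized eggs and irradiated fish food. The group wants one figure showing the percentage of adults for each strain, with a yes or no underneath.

I need to choose the dose before anything else. If I add about 10⁸ CFU/mL, my bars will be level and I'll be tempted to write a false no. From a small inoculum, I should expect the knockouts to trail the parent, with roughly half to two-thirds of larvae emerging. Why dose does this is unresolved, but my design doesn't depend on the reason.

So the figure needs two panels, low and high, each with wild type, plus axenic controls. I'll try 10³ CFU/mL, plate what goes in, and move upward if the parent can't reliably get larvae through. Single larvae, equal rations and two weeks of daily checks will give me adults, delays, stalls and deaths.

Could missing adults just mean missing bacteria? I can't tell without counts, so I'll plate water along the way and larvae too, including fourth instars. Low counts would send me to an intermediate dose before I claim anything about metabolism. With normal counts, I'll base my answer on the low-dose panel and confirm it by complementation.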